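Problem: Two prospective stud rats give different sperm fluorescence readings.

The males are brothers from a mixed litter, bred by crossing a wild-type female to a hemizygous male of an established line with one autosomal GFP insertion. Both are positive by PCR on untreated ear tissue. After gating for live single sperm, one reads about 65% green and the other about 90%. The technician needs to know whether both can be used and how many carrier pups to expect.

Assessment: Positive tissue PCR and green sperm can misidentify a carrier when littermates share a fetal circulation. In marmosets, a sibling's blood cells persist in a non-carrier and turn up in blood and skin samples, and his sperm may fluoresce too. Such animals need PCR on sperm and on fibroblasts depleted of blood cells.

These animals are rats, whose fetuses have separate circulations. Each ear sample reports the genotype of the animal it came from, so ordinary genotyping is sufficient.

Action:

1. Review the PCR controls. The host gene should amplify from both males, the known carrier should give the transgene band, and wild-type DNA and water should not. Repeat the assay only if a control failed or a band is ambiguous.
2. Match the sample labels to the animals, and record both males as carriers. Fibroblast culture and sperm PCR are unnecessary.
3. Assign zygosity from the pedigree. Their mother was wild-type, so each has one inherited, hemizygous insertion.
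4. Calculate transmission as 1 − 0.5^n, where n is the number of unlinked hemizygous insertions. With n = 1, expect half the pups of either male to be carriers when he is mated to a wild-type female.
5. Choose between the males on health and fertility, or use both. Developing spermatids share protein through cytoplasmic bridges, so sperm without the insertion can glow. The readings mainly reflect where each brightness peak lies relative to the gate.
6. Genotype the pups from ear tissue as usual. Individual litters will scatter around one half by chance, so judge the ratio over several litters.
7. If the experiment needs GFP in a particular organ, examine that organ in carrier offspring, since inheritance does not guarantee expression.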